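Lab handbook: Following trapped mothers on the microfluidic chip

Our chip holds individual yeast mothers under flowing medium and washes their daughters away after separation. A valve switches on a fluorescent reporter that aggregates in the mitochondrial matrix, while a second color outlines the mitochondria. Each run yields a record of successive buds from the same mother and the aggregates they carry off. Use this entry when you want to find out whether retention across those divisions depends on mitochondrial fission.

1. **Load dnm1Δ fzo1Δ beside wild type as the main test.** It has no fission yet keeps tubules. In dnm1Δ alone, fusion weaves nets that concentrate aggregates, so mothers may retain them unusually well. Following more divisions only repeats this bias, and dividing by bud mitochondrial volume fails because aggregates are patchily distributed.

2. **Give dnm1Δ mgm1Δ and dnm1Δ their own lanes.** The former is tubular but believed to have a divided matrix, so expect hardly any clustering and the highest inheritance. The latter only controls for morphology.

3. **Check how the strains were made.** DNM1 must go first, since earlier loss of fusion fragments mitochondria and costs them their DNA. Ideally, the reporter goes in last.

4. **Film the mitochondria at ten-second intervals on the chip.** This confirms that the double mutants are tubular and lack fission under flow.

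5. **Supply inducer for about 90 minutes.** You need several aggregates to watch, and continuous expression leaves just one or two.

6. **Track each mother for 90 minutes or longer.** Log aggregate count, mean distance from their centroid, and residence in nets or tubules, so that clustering can be linked to inheritance.

7. **Score buds before they wash away.** Use about 150–300 mothers per strain. Also compare equal starting counts and the same division after induction, because fewer aggregates mean fewer chances of transfer.

8. **Estimate diffusion time as t = x²/(2D).** Here x is aggregate spacing and D is their diffusion coefficient relative to the mitochondrion. For example, 1.6 µm and 0.0001 µm²/s give about 3.6 hours, too slow to explain clustering within one cycle.

9. **Report slower clustering plus increased inheritance as support for remodeling.** Both doubles lack fusion too, and Mgm1 affects cristae. For placement, test wild-type fission positions against a uniform distribution between aggregate edge (0) and nearest tip or branch (1). Existing support comes from a single reporter and background, so try another before generalizing.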